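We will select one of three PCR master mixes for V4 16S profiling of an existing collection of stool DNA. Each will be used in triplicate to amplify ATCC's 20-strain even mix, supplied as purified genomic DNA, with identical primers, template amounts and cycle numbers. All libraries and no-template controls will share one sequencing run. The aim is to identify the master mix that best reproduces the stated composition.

The reference enters this experiment as purified DNA, so no cells are extracted. Whole-cell mocks can depart from their labels for product-specific reasons, as with the large Bacillus excess possible in ATCC's cell mix, and extraction kits therefore need comparing on two independent mocks. Here there is no cell preparation to behave oddly, and a DNA standard directly tests the step being chosen. We will rank the master mixes against its stated composition in the usual way.

Expected read shares will be each strain's genome fraction times its 16S copy number, divided by the total of those products. After grouping by genus, we will calculate observed-to-expected ratios and Bray-Curtis dissimilarity for every replicate. Agreement within about 1.5-fold will serve as a rough benchmark. Scarce or absent genera will be checked against primer coverage and taxonomic assignment, particularly Cutibacterium, which standard V4 primers amplify poorly.

We will adopt the master mix with the lowest mean dissimilarity, provided its no-template controls are acceptable. If the differences are no larger than the scatter among replicates, cost and convenience will decide.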